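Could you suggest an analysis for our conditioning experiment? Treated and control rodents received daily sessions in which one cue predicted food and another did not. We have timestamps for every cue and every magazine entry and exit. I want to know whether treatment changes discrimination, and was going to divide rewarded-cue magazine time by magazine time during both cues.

Your ratio still contains only time. Animals that discriminate by entering more often or sooner will look weak, and their preferred response can change during training. I would proceed as follows.

1. Tabulate each trial's entries, percentage time, and cue duration minus first-entry latency. Give empty trials zeros, and decide beforehand how to score latency when an animal starts inside.
2. Make one table per animal and z-score each column over the whole table. Splitting by cue or session would erase the differences you want.
3. Fit principal components to each animal's table separately, leaving out cue labels. Keep the first score, PC1, with higher values meaning stronger approach.
4. Average by animal, cue and session, then test group × cue and group × cue × session in a mixed ANOVA.
5. Analyze and present entries, time and latency as well.

An impairment that persists in PC1 better supports a discrimination deficit than one found only in raw measures. False-positive rates remain untested, so check yours by rerunning the tests with group labels repeatedly shuffled among animals.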